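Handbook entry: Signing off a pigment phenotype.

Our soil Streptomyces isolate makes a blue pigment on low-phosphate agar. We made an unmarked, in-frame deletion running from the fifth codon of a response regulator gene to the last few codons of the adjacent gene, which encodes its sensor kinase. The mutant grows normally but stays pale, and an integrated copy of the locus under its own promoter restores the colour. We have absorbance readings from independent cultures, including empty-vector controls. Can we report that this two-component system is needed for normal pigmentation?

The deletion spans both genes, so neither protein remains. Extra caution is needed when a kinase and regulator are deleted separately, because the surviving partner may cause a defect that complementation also cures. Such cases call for a double deletion. This mutant already is one, so the ordinary comparison of mutant and rescue applies.

1. Divide pigment absorbance by biomass for each culture, so that differences in the amount harvested do not look like differences in production.
2. Compare the mutant with the wild type, both carrying empty vector, because the vector itself can affect pigmentation. Give the difference with its confidence interval.
3. Compare the complemented strain with those two strains. A return to wild-type levels ties the defect to the deleted locus.
4. If the readings confirm the loss and rescue, report that the system is needed for normal pigmentation on low-phosphate agar. Name the medium, since the requirement may differ elsewhere.

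You do not need to build any further strains for this claim.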